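One arginine at the edge of a polymerase loop touches the DNA being copied. Delete the loop along with that residue and activity collapses, making the loop look essential, although restoring the arginine alone can restore activity.

In fly neurons, prolonged silencing of one transmitter-release gene can also deplete its partners, possibly through shared regulation. In both cases more is removed than intended, and the named target takes all the blame.

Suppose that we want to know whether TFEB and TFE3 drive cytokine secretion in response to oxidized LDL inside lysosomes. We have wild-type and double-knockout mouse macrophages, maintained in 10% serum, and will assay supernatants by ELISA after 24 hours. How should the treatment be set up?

The deletion is meant to interrupt a response, but could also impair the machinery that brings in the stimulus. Uptake would then be the overlooked arginine or partner, and low secretion would exaggerate the factors' signalling role. Unlike restoring the arginine, restoring the genes cannot separate the explanations, since uptake might return too.

Fed TFEB/TFE3 double-knockout fibroblasts can collect less dextran and gain no detectable cholesterol from liposomes, so failed delivery can resemble protection. Reports conflict, and for macrophages, which use receptors to ingest this cargo, it is only a suspicion to test.

First give both lines labelled oxidized LDL at several doses. Wash, measure label per milligram of protein at early and late times, and confirm lysosomal arrival by imaging. Then compare secretion at concentrations that give equal internal loads.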